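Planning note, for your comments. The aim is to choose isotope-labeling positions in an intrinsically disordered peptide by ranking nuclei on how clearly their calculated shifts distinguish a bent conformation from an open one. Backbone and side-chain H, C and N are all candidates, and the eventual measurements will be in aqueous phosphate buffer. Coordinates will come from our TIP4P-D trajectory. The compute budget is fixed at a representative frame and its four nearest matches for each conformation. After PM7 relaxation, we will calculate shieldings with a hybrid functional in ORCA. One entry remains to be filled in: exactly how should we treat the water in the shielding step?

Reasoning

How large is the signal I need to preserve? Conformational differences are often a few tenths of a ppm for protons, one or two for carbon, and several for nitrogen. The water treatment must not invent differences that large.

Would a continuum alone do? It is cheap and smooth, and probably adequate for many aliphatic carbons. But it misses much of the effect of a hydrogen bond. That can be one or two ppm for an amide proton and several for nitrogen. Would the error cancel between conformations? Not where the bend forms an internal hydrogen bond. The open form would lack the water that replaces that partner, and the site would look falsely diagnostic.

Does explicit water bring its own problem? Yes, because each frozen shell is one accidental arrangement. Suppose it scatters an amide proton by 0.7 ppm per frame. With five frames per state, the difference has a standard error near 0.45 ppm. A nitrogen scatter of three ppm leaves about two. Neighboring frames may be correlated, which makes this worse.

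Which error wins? The continuum bias largely cancels, except at sites that change hydrogen bond partners, and I can identify those from the structures. Water noise reaches every exposed site and rivals the signal. With five frames per state, it could bury most real differences.

Would relaxing the shell with PM7 help? Each shell would only settle into its own local minimum. Keeping just the hydrogen-bonded waters would retain the very ones that move the shifts most. Averaging many arrangements should work, but the budget forbids it.

So the entry should read continuum only. Relax the peptide inside a frozen first shell, delete every water, and calculate shieldings with CPCM(Water) for all ten frames. Rank nuclei by mean difference over within-state scatter, marking amides that swap partners as provisional.

Experience with explicit water is mixed across labs, so check this on your peptide. Run one small fragment both ways across the ten frames, and see whether the waters widen the scatter more than the separation.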